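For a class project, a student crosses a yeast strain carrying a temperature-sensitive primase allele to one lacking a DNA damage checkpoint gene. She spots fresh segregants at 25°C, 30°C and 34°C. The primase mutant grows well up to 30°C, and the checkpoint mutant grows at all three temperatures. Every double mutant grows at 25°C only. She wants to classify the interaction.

**When can such alleles give misleading growth results?**

They can mislead when a double mutant grows unexpectedly well. It may have regained the unstable protein, possibly through a suppressor, so the protein must be measured at restrictive temperature first.

**Could that explain her plates?**

No. Regained protein improves growth, whereas all her doubles fail at a temperature both parents tolerate.

**What should she report?**

She should score a negative interaction directly from the plates. Losing the checkpoint gene lowers the primase mutant's maximum growth temperature, and that conclusion needs no blot.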